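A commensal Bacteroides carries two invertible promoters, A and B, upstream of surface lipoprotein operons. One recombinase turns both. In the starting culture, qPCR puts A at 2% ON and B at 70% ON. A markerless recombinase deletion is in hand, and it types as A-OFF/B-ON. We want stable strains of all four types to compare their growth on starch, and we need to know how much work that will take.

Each deletant records the state of its ancestor when recombinase activity ended. For independent switches, frequencies therefore multiply: OFF/ON is 0.98 × 0.70 = 68.6%, whereas ON/OFF is 0.02 × 0.30 = 0.6%.

A type of frequency p escapes n independent picks with probability (1 − p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1 − p), or about 500 for ON/OFF. Siblings from one integrant may do worse because they share a history.

Since n is roughly 3/p, the useful move is to raise p. That requires renewed flipping with less bias, which plasmid-borne recombinase can provide. Flipping must later stop, so the plasmid must replicate without integrating.

The procedure follows. Introduce such a plasmid into the existing deletant and maintain selection until PCR shows both directions well represented at A and B. Passage several cultures without antibiotic, type the sensitive colonies, and confirm gene loss and stable orientations. If p reaches 10%, about 30 clones suffice for that type.

Bias removal has narrow support and need not give equal frequencies, so estimate p from your first batch.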